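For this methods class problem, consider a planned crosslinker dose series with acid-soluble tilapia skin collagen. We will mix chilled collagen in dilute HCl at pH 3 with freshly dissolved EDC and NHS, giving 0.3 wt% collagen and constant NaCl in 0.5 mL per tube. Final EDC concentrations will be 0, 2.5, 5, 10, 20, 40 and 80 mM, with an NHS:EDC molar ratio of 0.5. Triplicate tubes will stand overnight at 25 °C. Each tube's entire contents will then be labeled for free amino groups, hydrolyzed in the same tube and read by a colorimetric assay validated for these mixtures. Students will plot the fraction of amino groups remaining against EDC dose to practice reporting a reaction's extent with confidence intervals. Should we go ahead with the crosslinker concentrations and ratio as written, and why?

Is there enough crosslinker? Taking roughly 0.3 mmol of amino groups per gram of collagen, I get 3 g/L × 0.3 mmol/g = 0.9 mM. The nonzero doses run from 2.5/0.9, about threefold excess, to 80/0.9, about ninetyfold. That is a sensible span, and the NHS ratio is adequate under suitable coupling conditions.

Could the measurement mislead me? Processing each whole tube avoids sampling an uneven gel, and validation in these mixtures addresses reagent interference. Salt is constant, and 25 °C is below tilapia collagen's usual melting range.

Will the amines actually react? They will react more slowly in acid, but pH 3 describes the collagen stock, and I have no reason to think the mixture stays there. It contains only about 1 mM free acid before dilution, with no added buffer, and EDC takes up protons as it reacts. Given a large reagent excess, NHS and an overnight incubation, I expect measurable coupling, at least at the upper doses. Any drift in pH is part of what this recipe does at each dose, and the students are not trying to extract a rate constant.

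What, then, must each tube deliver? It needs only to give a valid amino group reading relative to the untreated collagen. A liquid, a weak gel and a firm gel can all do that here. Low doses with little conversion will usefully show intervals that overlap the control, while leveling off at high doses would be equally legitimate. Nothing in the exercise requires a straight line or maximal yield.

So I would run the series as written, keeping all seven concentrations and the 0.5 ratio. I am fairly confident of a downward trend, though I cannot predict how much will remain at 80 mM.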